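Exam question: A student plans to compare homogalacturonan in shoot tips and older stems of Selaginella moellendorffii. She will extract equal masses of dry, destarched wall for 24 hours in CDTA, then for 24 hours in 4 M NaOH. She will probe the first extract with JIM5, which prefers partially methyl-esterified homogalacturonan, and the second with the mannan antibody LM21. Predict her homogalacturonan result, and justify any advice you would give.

Model answer: The differing water content of young and old tissue might seem to bias the comparison, but starting from equal dry wall masses removes that concern. What remains is that one step of a series is being treated as though it recovered the whole of a polymer. Recovery depends on the material as well as the solvent. Whatever stays behind at that step is counted as nonexistent, even if the next step dissolves it.

Her chosen step, CDTA, works well for pectin in most land plants. Spikemosses are an unexplained exception, yielding their pectin epitopes chiefly to NaOH, and a day-long incubation is no cure. She should expect little JIM5 signal, and might wrongly infer that both tissues nearly lack homogalacturonan. Most of the extractable epitope will probably be on the membrane probed for mannan.

She should give the NaOH extract first call on JIM5, adding CDTA if there is enough antibody. The antibody's stated preference suggests that this would fail, because alkali removes methyl esters. In practice, JIM5 still detects spikemoss homogalacturonan extracted with 4 M NaOH. Running LM19, an antibody to the unesterified polymer, will check whether JIM5 is missing some, although neither signal can reveal the original esterification. Finally, even both solvents leave material behind, so before describing either tissue as low in pectin she should analyse sugars in the starting wall, the two extracts and the residue.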